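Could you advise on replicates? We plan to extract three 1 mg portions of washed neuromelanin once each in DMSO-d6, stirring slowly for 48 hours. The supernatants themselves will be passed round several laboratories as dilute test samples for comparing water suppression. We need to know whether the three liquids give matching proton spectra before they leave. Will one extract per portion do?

A first extract contains both the pigment's soluble components and whatever was loosely stuck to it, and an ordinary spectrum doesn't say which is which. That causes trouble when peaks are used to decide what a structure is made of. In neuromelanin, it leads people to claim a removable aromatic compound at 7.2 ppm as melanin.

Your tubes may well contain that compound, but your question concerns the liquids themselves. A loose molecule is as much a part of the test sample as a pigment lipid is. If its peak differs between tubes, that is a real mismatch, whatever its origin.

Go ahead with one extract each. Centrifuge, transfer only clear supernatant, and record all three identically, with water suppression and about 8,000 scans at 400 MHz. Then compare peak positions and intensities directly.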